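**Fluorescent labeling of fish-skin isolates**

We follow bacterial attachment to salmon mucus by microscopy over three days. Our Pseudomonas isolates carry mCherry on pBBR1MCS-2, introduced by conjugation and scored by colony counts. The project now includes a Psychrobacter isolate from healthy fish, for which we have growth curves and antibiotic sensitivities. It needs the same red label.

The detail that matters is the change of genus, because a pBBR1 vector that serves well in Pseudomonas may not replicate in Psychrobacter. Reports conflict, and at least one strain accepts it, so check this isolate directly.

1. Start with a mobilizable shuttle carrying a native Psychrobacter replicon, such as pPS-BR, because its replication machinery comes from this genus. Adding a native replication gene, promoter and origin to our backbone is an alternative.
2. Avoid replicons closely related to the isolate's own plasmids, since they may be incompatible.
3. Conjugate the empty shuttle and plain vector separately, then compare transconjugants per recipient. Colonies from only the shuttle suggest a replication barrier, which longer matings will not overcome.
4. If neither yields colonies, test the donors on our Pseudomonas to confirm transfer. Then review selection, restriction and replicon choice.
5. Recover intact plasmid from restreaked colonies, because resistance alone does not prove maintenance.
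6. Score the resistant fraction after three days without antibiotic, since cells that lose the plasmid will lose the label.
7. Insert mCherry last, so that you clone only once.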